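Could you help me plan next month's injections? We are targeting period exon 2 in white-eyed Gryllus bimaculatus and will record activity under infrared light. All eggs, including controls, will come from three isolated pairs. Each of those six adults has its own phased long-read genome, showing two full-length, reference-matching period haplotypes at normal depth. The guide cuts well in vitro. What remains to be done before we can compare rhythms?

You can start injecting. Founders need extra screening when their only credential is a target-site read, because this strain can carry a knockout-like period deletion that hides behind the intact chromosome. Your six parents each have verified sequence and copy number across the gene, which settles that concern.

Inject eggs from every pair and reserve uninjected siblings as controls. Cross the injected survivors to uninjected animals from these families, identify transmitted frameshifts, and intercross heterozygotes. Genotype the progeny, entrain them together, and compare rhythmicity and cycle length in constant darkness.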